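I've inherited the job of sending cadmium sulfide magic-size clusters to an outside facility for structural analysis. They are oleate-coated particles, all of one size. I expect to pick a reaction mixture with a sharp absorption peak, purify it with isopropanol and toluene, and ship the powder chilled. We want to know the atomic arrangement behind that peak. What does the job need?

I must compare absorption spectra before and after purification, shipping and analysis, scanning powder as soon as it's redispersed. This purification sometimes gives ordinary quantum dots in oleate-capped CdS clusters, and temperature alone flips them between isomers absorbing at 311 and 322 nm, so chilling guarantees nothing. Other labs' results are mixed, which makes my own spectra the test. If longer-wavelength absorption suggests dots, I'll try drying faster or remake the clusters with phenylacetic acid, then look again. I'll accept the structure only if the spectrum survives unchanged.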